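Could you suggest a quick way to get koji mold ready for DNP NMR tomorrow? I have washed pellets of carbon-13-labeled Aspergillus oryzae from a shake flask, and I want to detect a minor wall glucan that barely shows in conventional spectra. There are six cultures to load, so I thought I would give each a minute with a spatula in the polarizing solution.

Allow 10–15 minutes per culture for thorough grinding in that solution. Use a mortar, about 5 mg of pellets and 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume). Spatula mixing of any length can leave the wall unenhanced, apparently because the radical never gets close enough. Saving those minutes could forfeit a roughly thirtyfold gain and multiply your averaging by about 900. The timing is only a starting point for koji, so compare microwave-on and microwave-off intensities at 99–105 ppm, and regrind poor performers.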